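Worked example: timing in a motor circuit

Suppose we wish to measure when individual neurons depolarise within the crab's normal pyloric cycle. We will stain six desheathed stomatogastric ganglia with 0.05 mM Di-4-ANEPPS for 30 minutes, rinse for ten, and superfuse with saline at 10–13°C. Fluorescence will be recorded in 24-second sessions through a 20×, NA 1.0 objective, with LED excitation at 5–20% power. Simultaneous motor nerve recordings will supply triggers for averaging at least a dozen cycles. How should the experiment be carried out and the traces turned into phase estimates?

Let's start with whether looking at the circuit changes it. Excited Di-4-ANEPPS can generate reactive oxygen in the membrane, and a high-aperture objective concentrates the light. To spoil our answer, that would have to shift phases by a few hundredths of a cycle within 24 seconds. Photodynamic effects build with dose, and we are using brief exposures at reduced power in cold, flowing saline. Pyloric phases also tend to hold steady through modest frequency changes. A meaningful distortion is therefore unlikely, and since LED percentage is not an absolute dose, it helps that our nerve recordings will reveal one directly.

Next, do we have enough cycles? At a period of roughly one second, we get over twenty, and averaging a dozen improves signal-to-noise about 3.5-fold. If a preparation slows to two seconds, we can pool sessions.

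So we can proceed as planned. We record the nerves before staining and then before, during and after each exposure, checking period, burst phases and spikes per burst. We use the lowest adequate light, image at a few hundred frames per second on a shared clock, and leave dark intervals between sessions. We outline each soma, avoiding overlapping neuropil, remove slow bleaching and calculate ΔF/F. With the usual green excitation and red emission, depolarisation lowers fluorescence, so we invert the trace.

We then cut the traces at each PD burst onset, rescale each cycle from zero to one, and average, using only smoothing that introduces no delay. We define depolarisation onset consistently, for example at half the slow wave's rise, so phase is the delay from PD onset divided by the period. Matching optical activity to nerve spikes helps identify the cells. Finally, we report circular means and intervals across the six ganglia, expecting the normal sequence of PD, then LP, then PY.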